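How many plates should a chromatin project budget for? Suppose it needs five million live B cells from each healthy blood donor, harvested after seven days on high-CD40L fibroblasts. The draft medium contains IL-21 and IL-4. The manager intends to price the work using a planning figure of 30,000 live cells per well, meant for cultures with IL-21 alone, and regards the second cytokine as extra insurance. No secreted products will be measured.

A well's final live count reflects its starting cells, their divisions and their deaths. Call that count Y with IL-21 alone, and let r be the factor by which an additive changes it. A target of T live cells then requires

wells = T / (r × Y).

Treating IL-4 as insurance assumes that r is at least 1. For human blood B cells on CD40L feeders with IL-21, r is below 1, because IL-4 lowers viability and yield. The penalty is larger on a high-CD40L clone than on a low one.

With r = 1, the project needs 5,000,000 / 30,000, or 167 wells, which fit on two 96-well plates. If r were 0.5, it would need 334 wells and four plates, and the original budget would fall short.

Low-CD40L feeders reduce the penalty, which is useful when early IgE makes IL-4 necessary. Here, omitting IL-4 restores r = 1 outright. Budget two plates per donor without IL-4, using about 4,000 feeders, 1,000 B cells and 10 ng/mL IL-21 per well, with half-medium changes containing IL-21 on days 3 and 5.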